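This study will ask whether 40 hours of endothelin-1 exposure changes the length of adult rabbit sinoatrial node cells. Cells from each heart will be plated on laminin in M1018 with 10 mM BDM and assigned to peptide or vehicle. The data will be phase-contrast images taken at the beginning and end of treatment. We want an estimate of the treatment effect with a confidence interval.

**Rationale.** The estimate is useful only if vehicle cells stay in reasonable shape. Adult mouse sinoatrial cells can shorten and round up within 40 hours in this medium, while 20 µM (S)-nitro-blebbistatin preserves them. Findings vary among laboratories and the benefit is unproven in rabbit, so we will choose the additive using our own cells.

**Preliminary comparison.** Three isolations will each be divided among no drug, 10 mM BDM and 20 µM (S)-nitro-blebbistatin. Plating medium will contain 10.7 g/L M1018, 4 mM sodium bicarbonate, 10 mM HEPES, 1× penicillin-streptomycin-glutamine and 10% fetal bovine serum. After four hours on laminin at 37°C in 5% CO2, cells will receive serum-free medium with their assigned additive.

**Sampling.** At 0 and 40 hours, we will image wide fields at random coordinates and score every cell blind to condition. Measuring only well-formed cells could make a deteriorating culture appear intact.

**Measurements.** Spindle percentage will be 100 × elongated cells / all cells, with rounded cells kept in the denominator. Length will follow the cell's midline. Cell number per field will be reported alongside both, since detachment of rounded cells can flatter the other measures.

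**Decision rule.** We will retain BDM, and confirm function after washout, if it maintains the cells well and performs at least as well as the alternatives. If cells deteriorate in it, (S)-nitro-blebbistatin will be the first replacement considered, and we will adopt it if it preserves them best. A decline in every arm will prompt a review of isolation, medium and doses before treatment experiments begin.

**Main analysis.** Peptide and vehicle wells will share the selected medium and the same sampling rules. For each heart, we will subtract the mean length change in vehicle from that in endothelin-1. We will report the average difference across hearts with its 95% confidence interval.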